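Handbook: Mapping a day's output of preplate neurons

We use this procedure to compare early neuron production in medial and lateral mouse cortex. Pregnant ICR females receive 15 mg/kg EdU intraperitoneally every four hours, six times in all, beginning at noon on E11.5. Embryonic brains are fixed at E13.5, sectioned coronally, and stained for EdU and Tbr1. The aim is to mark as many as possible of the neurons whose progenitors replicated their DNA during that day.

1. Keep all six injections, at noon, 16:00, 20:00, midnight, 04:00 and 08:00. Close spacing leaves progenitors little chance of completing S phase between pulses, which is what this map requires.
2. Confirm the E13.5 collection when booking the dams. At this stage, four-hourly dosing can cost almost every pup through stillbirth or abandonment, so projects needing adults use four injections six hours apart. These brains are fixed days before delivery, so that constraint does not apply, and no rearing pilot is needed.
3. Weigh each female and log every dose, so that missed injections are not mistaken for biological differences.
4. At dissection, note resorptions and embryo size. Compare cortical thickness and dying cells with vehicle-injected controls, because EdU can still harm tissue before birth.
5. Divide EdU/Tbr1 double-positive cells by all Tbr1-positive cells in each region, using matched rostrocaudal levels and several litters. Matching matters because neurogenesis advances unevenly across the cortex.
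6. Describe the result as the fraction labeled, since dividing progenitors also pass EdU to daughters born later.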